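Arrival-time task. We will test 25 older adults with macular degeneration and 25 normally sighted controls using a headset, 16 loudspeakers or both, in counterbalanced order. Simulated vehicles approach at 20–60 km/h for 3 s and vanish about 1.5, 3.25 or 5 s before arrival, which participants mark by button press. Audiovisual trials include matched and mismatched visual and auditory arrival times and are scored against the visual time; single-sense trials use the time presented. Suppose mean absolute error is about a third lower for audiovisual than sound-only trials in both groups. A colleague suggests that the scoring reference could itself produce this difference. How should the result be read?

The choice of reference matters only on mismatched trials, since the visual and auditory times are identical on matched ones. To test the colleague's idea, imagine a participant who gains nothing from vision and simply follows the sound. On matched trials, her error would equal her sound-only error. On mismatched trials, she would be scored against a time she was not tracking, which would raise her average error. Someone who blended the two cues would also be pulled away from the visual time by the conflicting sound. The scoring therefore tends to count against the audiovisual condition. Someone who followed vision alone would escape that penalty, but would beat her sound-only score only if her visual judgements really were better.

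For the reference to manufacture an advantage, the mismatches would have to shift the visual time consistently towards people's existing auditory errors, and far enough to remove a third of the error even after averaging with matched trials. Nothing in the design suggests such an alignment. Counterbalancing also spreads practice and fatigue across conditions.

The difference should be read as real. Both groups, including those with macular degeneration, judge arrival time more accurately when they can see the vehicle as well as hear it than when they can only hear it, with about a third less error.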